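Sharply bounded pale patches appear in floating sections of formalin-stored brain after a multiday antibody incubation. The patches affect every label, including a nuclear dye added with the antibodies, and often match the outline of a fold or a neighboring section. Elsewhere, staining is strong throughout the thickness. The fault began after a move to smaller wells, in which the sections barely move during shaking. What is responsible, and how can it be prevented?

The sections are sticking together or folding, which keeps reagents from the covered surfaces. The matching outlines and loss of even the small nuclear dye point to physical masking, caused by poor movement in the smaller wells.

1. Return to larger wells, or use one section per well, with enough solution to float freely (about 1 mL in a 12-well plate).
2. Unfold and separate sections with a soft brush at every transfer.
3. Adjust the shaker until the sections themselves move gently. Smaller wells need higher speeds.
4. Seal the plate against evaporation and check for overlaps daily.

Confirm the fix with a few sections before a full batch. Affected sections can often be unfolded and restained, but use fresh ones for intensity measurements.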